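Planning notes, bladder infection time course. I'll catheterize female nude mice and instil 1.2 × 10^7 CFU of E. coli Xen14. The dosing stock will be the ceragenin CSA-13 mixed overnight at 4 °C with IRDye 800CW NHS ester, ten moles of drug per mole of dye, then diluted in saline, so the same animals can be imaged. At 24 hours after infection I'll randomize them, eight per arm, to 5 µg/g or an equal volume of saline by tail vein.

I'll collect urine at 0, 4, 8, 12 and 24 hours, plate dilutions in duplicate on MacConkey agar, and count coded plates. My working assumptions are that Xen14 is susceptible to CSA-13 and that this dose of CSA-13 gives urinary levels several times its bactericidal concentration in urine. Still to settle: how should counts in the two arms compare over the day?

The NHS ester acylates the amines that give CSA-13 its positive charge, and attaching a bulky, anionic dye could weaken its binding to bacterial membranes. However, with ten moles of drug per mole of dye, at least 90% of the drug remains unmodified even if coupling is complete. If the conjugate were entirely inactive, the mice would still get about 4.5 µg/g of native CSA-13. A 10% loss cannot erase a severalfold margin over the bactericidal concentration, so this stock should act essentially like unlabelled drug.

On my working assumptions, the arms should start with similar counts and then separate. Treated counts should be falling by 4–8 hours as drug reaches the urine, and should be well below controls at 12 hours and probably still at 24. Saline counts should stay high, with the usual scatter between mice and voids. I can't fix the size of the drop in advance, and one dose need not sterilize the urine. I'll compare log CFU/mL over time, accounting for repeated sampling of each mouse.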